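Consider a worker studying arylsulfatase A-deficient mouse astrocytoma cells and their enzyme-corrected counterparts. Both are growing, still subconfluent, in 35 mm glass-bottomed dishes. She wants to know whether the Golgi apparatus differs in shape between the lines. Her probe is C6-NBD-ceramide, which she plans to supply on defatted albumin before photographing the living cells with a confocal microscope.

The choice of carrier depends on the lipid. Albumin is a weak carrier for NBD-sulfatide, whose negative charge probably allows it to form complexes with a cationic transfection reagent. For that probe, FuGENE HD can raise uptake about three- to fourfold, and turnover is read in the chase medium because the products are exported. Ceramide, however, is uncharged, so there is no reason to assume the same benefit. The worker is also recording where the label sits, with no turnover to calculate. Her albumin procedure is appropriate.

1. Dry 50 nmol of C6-NBD-ceramide under nitrogen, remove residual solvent under vacuum, and dissolve the film in 200 µL ethanol.
2. Dissolve 3.4 mg defatted bovine serum albumin in 10 mL HEPES-buffered balanced salt solution at pH 7.4.
3. Inject the lipid into this solution while vortexing. This gives about 5 µM each of probe and albumin. Protect the mixture from light.
4. Rinse the cells with the salt solution, cover them with the complex, and incubate for 30 minutes at 4 °C.
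5. Wash several times with cold buffer. Add fresh medium without phenol red and incubate for 30 minutes at 37 °C, allowing label to accumulate in the Golgi.
6. Rinse again and image promptly with fluorescein settings. Keep illumination low because NBD bleaches readily.
7. Compare Golgi area and fragmentation using identical acquisition and analysis settings, with an unlabeled dish of each line to establish background.

Successful labeling gives a bright structure beside the nucleus against fainter cytoplasm. Stagger the dishes so that all are photographed after the same interval, since fluorescent metabolites gradually move onward to the plasma membrane. Repeat the comparison in independent cultures before attributing a difference in shape to the enzyme deficiency.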